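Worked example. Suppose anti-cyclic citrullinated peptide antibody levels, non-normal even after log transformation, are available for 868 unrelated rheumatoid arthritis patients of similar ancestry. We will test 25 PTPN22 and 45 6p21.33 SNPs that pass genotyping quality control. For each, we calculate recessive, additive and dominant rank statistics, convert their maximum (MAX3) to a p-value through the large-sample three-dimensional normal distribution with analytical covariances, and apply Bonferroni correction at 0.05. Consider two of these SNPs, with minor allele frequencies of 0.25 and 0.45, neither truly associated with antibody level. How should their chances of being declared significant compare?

The normal approximation for rank statistics was developed for independent observations in reasonably large groups. It requires no normality of the measurements, because under the null hypothesis every allocation of ranks to genotypes is equally likely. Skewed antibody levels are therefore harmless, and unrelated patients of similar ancestry fit the independence assumption well.

The less visible requirement is that the smallest genotype group be large enough for the approximation to hold far into the tail. Bonferroni correction over 70 SNPs sets the threshold at about 0.00071, corresponding to a MAX3 of roughly 3.6. Under Hardy–Weinberg proportions, a minor allele frequency of 0.25 gives about 54 minor homozygotes, and 0.45 gives about 176. A handful of homozygotes would make the recessive statistic too discrete, but sums of 54 bounded ranks are close to normal. Their slightly light tails should make that component conservative by roughly a tenth, far short of a severalfold difference. Ties at assay limits are handled by midranks and tie-corrected variances.

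Allele frequency also changes the correlations among the three statistics, so a shared cutoff for raw MAX3 could treat the SNPs unequally. Here, however, each SNP's own covariance matrix enters its p-value, which accounts for that. Linkage disequilibrium among the markers makes Bonferroni conservative overall without changing either null SNP's individual error rate.

The two SNPs should therefore have essentially the same chance of being declared significant, each about 0.05/70, or 1 in 1,400. Any finite-sample difference should be small, with the 0.25 SNP perhaps marginally less likely to cross the threshold.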